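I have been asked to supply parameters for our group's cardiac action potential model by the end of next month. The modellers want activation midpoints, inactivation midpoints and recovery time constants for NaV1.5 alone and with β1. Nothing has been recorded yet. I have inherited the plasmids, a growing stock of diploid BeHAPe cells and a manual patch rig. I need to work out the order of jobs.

Every parameter depends on good whole-cell recordings, so my first problem is getting seals. If I triturate BeHAPe in fresh medium as I would HEK293, they are likely to bleb, and I may have nothing to fit.

That puts conditioned medium at the top of my list. I'll seed a flask now in IMDM/10% serum, leave it a week past confluence, and store the 0.22 µm filtrate at 4°C. I also need to order 10 µm nylon mesh so I can separate cells with hardly any pipetting.

For each run, I'll lift with Versene 24 hours after transfection, wash and resuspend in the filtrate, mesh immediately, and plate sparsely in more filtrate. Recording follows 12–16 hours later.

My voltage protocols, including sealing and stabilization, must fit into about 30 minutes of bath time, so I'll prepare spare dishes. I'll take smooth cells and require access resistance below 6 MΩ with compensation above 90%.

These precautions only partly help, and I have no reported success rate to plan from. I'll run a pilot before promising a delivery date.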